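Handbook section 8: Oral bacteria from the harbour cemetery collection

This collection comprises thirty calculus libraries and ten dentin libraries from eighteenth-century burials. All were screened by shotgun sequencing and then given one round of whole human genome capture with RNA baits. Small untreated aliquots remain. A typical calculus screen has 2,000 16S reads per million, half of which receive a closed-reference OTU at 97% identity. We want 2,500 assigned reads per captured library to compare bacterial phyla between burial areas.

1. Discount the screening assignment rate before booking a run. This step matters most, because capture can roughly halve the share of apparent 16S reads that receive an OTU in calculus. Calculate assigned reads as N × p × r, with N the captured 16S count, p the shotgun assignment rate, and r the ratio of captured to shotgun rates. Begin with r = 0.5 for calculus and 0.15–0.3 for dentin.

2. Book about twice the shotgun depth for calculus. A million reads should supply 2,000 × 0.5 × 0.5 = 500 assigned reads, so our target requires five million. Calculate dentin separately, as it may supply too few to profile.

3. Keep this allowance even when routine quality checks look good. Assignment can fall despite a stable 16S proportion, human content under 1%, longer human fragments, and unchanged terminal damage.

4. Sequence several untreated aliquots beside their captured counterparts and process them identically. Log the 16S proportion and assignment rate in separate columns, then update r. The starting values have a narrow evidence base and are untested for mitochondrial capture, SNP panels, and other protocols.

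5. Review duplication before any top-up. Capture can raise it by tens of times, and an exhausted library will mostly return more copies.

6. Where assignment has fallen, examine rejected reads for host matches, low complexity, and chimeras. The reason for the loss is unknown, though permissive alignment might admit sequences that OTU picking later refuses.

7. Select the rarefaction depth from assigned counts, since 16S alignments overstate what is usable. Compare each pair at that depth. Expect similar phylum proportions, so do not discard a library merely because its assignment rate fell.

8. Validate lower taxonomic ranks, diversity measures, and functional profiles individually before merging captured and shotgun data. Agreement among phyla does not establish any of these.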